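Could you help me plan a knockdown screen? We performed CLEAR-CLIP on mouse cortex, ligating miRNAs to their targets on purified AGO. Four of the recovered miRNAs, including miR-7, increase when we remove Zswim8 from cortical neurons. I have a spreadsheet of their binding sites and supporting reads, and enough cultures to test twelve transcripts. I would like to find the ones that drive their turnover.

Most people would first test the best-supported sites, but ordinary targets supply most chimeras and can bury triggers. Treat every supported site as bound, then look for the pairing that drives decay.

Keep perfect seed matches followed by no more than seven straight mismatches, with six or more contiguous pairs in the miRNA's last 13 bases. Require vertebrate phyloP above zero in each paired segment. Run RNAhybrid with just the miRNA's 3′ region, and take the three lowest energies per miRNA. Experience elsewhere is mixed, so first verify that Cyrano, miR-7's known trigger, scores well.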